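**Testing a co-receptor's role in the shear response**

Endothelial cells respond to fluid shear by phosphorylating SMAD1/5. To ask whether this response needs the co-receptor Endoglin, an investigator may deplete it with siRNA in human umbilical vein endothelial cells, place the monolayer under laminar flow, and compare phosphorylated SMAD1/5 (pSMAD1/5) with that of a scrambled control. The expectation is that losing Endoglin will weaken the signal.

Apply shear in full medium, containing 20% fetal calf serum and 50 µg/mL endothelial cell growth supplement, and take samples after both 30 minutes and 24 hours. The familiar protocol of 30 minutes in 0.2% serum produces the expected weakening, but that deficit cannot be detected in full medium. By 24 hours in full medium, depleted cells carry substantially more pSMAD1/5 than controls, a change that early sampling misses entirely.

Two further comparisons aid interpretation. First, accompany the long run with static cultures of both siRNA groups, as it is still an open question whether the rise needs flow. Only a larger rise under shear supports that reading. Long runs at 30 dyn/cm² should begin with a 2.5-hour ramp.

Second, repeat the short run in 0.2% serum with and without about 1 ng/mL BMP9. Rescue by BMP9 means that ligand dose must be controlled thereafter, whereas rescue by 20% serum alone is a reason to retain full medium. Report a medium-independent acute need for Endoglin only when knockdown lowers the signal in all three media.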